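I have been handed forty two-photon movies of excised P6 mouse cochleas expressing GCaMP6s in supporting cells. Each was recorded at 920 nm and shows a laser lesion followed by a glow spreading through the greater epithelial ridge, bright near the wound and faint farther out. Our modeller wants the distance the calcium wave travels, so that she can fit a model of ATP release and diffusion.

Her fit will depend on where I draw the faint outer edge, which is the part I can least trust. Damaged cochlear epithelium can brighten with no indicator, presumably because ATP shrinks supporting cells and alters the optics. That glow also lasts about a minute and weakens in PPADS, so neither timing nor a blocker will settle this.

I need several GCaMP-negative littermates, since the glow appears only in some recordings. I will ablate them at matching age, turn, depth, power, gain and lesion size. After subtracting a quiet background region, I will take F₀ from the 30 seconds before ablation and plot ΔF = F − F₀ against distance for both genotypes. Ratios alone would exaggerate the dim negatives.

The radius I send her will extend only as far as brightening clearly exceeds the negatives and follows expressing cells, identified by GFP staining. Evidence for this optical signal is thin and its relative size is unmeasured, so our own controls must decide. Until then, I can only give her a radius of increased fluorescence.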